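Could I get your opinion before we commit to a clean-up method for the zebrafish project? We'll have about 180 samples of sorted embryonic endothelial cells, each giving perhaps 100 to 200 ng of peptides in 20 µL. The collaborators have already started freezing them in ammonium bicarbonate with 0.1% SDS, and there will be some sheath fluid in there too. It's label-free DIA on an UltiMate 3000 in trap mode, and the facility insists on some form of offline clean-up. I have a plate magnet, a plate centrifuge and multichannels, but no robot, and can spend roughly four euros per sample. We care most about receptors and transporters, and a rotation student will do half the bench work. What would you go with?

I'd use protein-level SP3 in low-binding PCR plates, assuming the frozen samples are still undigested. It removes SDS and sheath fluid salts, keeps membrane proteins in detergent until capture, and should fit your budget comfortably. C18 tips and your trap won't reliably remove SDS. Confirm now that the facility accepts clean-up before digestion.

Bring the SDS to about 1%, then reduce and alkylate with 5 mM TCEP and 20 mM chloroacetamide at 60 °C for 30 minutes. Add 10 to 20 µg of carboxylate beads and acetonitrile to 75%, mix for 10 minutes, and wash three times with 80% ethanol on the magnet. Digest overnight at 37 °C with 20 ng trypsin/Lys-C in 15 µL of 50 mM ammonium bicarbonate containing 0.015% dodecyl maltoside (DDM). This limits adsorption of hydrophobic peptides, though the facility should approve it too. Acidify, remove the beads thoroughly and inject without drying.

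If the samples are already digested, leave the SDS at 0.1%, since more may not clear at low input, and use the same beads for peptide clean-up at 95% acetonitrile or above, eluting in aqueous DDM. That takes about 400 µL per sample, so you need deeper wells and a compatible magnet, and recovery will be less even. On this route, adding 0.01 to 0.1% polyethylene glycol (mixed PEG 200 to 8000) before binding can reduce losses of hydrophobic peptides. Pilot it with your buffer and ask the facility first, as traces remain and long-term instrument effects are uncertain. Cation exchange StageTips are the fallback if SDS persists. If the facility requires C18 after SP3, spin homemade StageTips in your plate centrifuge and add DDM before evaporating the eluate.

Before committing, have both you and the student process four aliquots of a pool at realistic input, including sheath fluid. Compare receptor and transporter intensities, late-eluting peptides and CVs, aiming for a median below about 20%. Aspirating beads is the easiest mistake, so practise the washes first.

Balance conditions across plates and operators, with pooled controls and a blank on each plate. Ask the collaborators to keep their buffer unchanged, record cell counts and tell you about any BSA or serum in the sort, because SP3 will retain those proteins too.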